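Is every viral RNA of 21 to 23 nucleotides a small interfering RNA? In material infected with the virus LCMV, other fragments, probably from messenger RNA ends, fall in that window and swell the count. An extra G gives them away, but software demanding end-to-end agreement with the genome obscures it. Size merges different things, and a strict analysis then erases the clue.

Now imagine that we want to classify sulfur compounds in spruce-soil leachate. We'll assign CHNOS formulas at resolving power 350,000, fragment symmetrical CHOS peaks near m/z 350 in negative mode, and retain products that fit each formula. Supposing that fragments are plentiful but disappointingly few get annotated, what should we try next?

Notice that we have again admitted things by size and then required the evidence to conform. Our length window is a peak 1 mDa wide. Our strict aligner is the subformula filter, and our extra G would be a loss containing an element that the formula lacks. Raising the collision energy would feed the same filter, and we could still overstate sulfur while missing other elements.

In this material, a symmetrical peak with a unique CHOS assignment can hold unresolved P-, Cl- or F-bearing ions besides isomers. So return to the unfiltered spectra, keeping peaks without formulas. Recalibrate on CO₂ and water losses, then match measured differences against thousands of negative-mode reference losses, those elements included, starting at ±0.2 mDa. Estimate chance with decoys. Where contradictions recur above it, flag the precursor and assign it again with the wider element set.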